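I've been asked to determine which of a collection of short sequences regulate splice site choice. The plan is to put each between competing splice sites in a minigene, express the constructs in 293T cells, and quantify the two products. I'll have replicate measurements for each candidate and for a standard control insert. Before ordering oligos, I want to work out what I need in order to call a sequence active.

I can't assume that the standard insert marks zero. Controls disagree in this system, and even one screened against exonic elements can suppress the proximal 5′ site, masking real suppressors.

Why would it do that? If it contains a conserved intronic motif, that is the likely cause, since most tested motifs of that kind suppress the proximal site. But the match might be incidental, with an uncataloged silencer, a cloning junction or RNA structure responsible. Controls lacking known motifs deviate too, in either direction in the 3′ reporter. The explanation therefore tells me what to screen for, but doesn't let me trust one clean-looking sequence.

I need six to nine unrelated, length-matched controls, screened for exonic enhancers, silencers and conserved intronic motifs. I'll run them with the candidates in triplicate and calculate distal / (distal + proximal). I'll drop, and report, only controls that match a motif and shift as predicted.

This will expose scatter without explaining it, and better accuracy isn't established. I'll make my calls against the remaining controls' average (t test, p < 0.01), their spread and the most suppressive one.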